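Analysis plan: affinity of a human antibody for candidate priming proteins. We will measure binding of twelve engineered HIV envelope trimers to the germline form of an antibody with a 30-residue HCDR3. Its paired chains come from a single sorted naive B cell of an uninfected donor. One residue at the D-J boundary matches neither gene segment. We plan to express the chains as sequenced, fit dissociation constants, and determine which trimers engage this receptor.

The chains will be expressed without changes. Junction residues become a problem when a germline has to be inferred from a mutated antibody. There, both the mature and the D-encoded option can differ from what unexposed people most often carry, as is known for PG9-like loops, and a repertoire search with the position left open supplies a workable choice.

This receptor comes from a naive cell, so its unmutated sequence has been read directly and there is nothing to infer. A boundary residue matching neither segment is an ordinary product of recombination. Replacing it with a more common one would turn a real precursor into an artificial one.

We will verify the expression plasmids against the single-cell reads, purify the Fab, and measure a concentration series against each trimer, with an irrelevant Fab as the negative control. Trimers without a signal will be reported as showing no detectable binding at the highest concentration tested. Conclusions will apply to this receptor, and trimers will be ranked by affinity for it with its own junction intact.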